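A plant biologist filters the Gene Ontology, a hierarchy of gene functions, to stop software assigning animal biology to plants. She deletes each non-plant heading and everything below it. Unfortunately, real root functions can sit beneath an animal-defined heading such as epidermis development, and they go too.

Notice that her final list looks excellent. A rule built around familiar examples can leave only convincing survivors, with all its errors among the things nobody inspects.

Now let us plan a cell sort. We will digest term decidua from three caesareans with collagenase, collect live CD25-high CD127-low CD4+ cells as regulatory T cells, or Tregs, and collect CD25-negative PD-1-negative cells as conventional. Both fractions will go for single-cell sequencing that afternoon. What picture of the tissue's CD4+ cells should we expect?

Think of CD127-positive as a heading marked "not regulatory", written by people studying blood. Some decidual Tregs sit under it, just as the root functions sat under an animal term. High PD-1 is a second deleted heading. So we may see two tidy clusters, with too little Treg variety and conventional cells that seem misleadingly quiet.

Our botanist can restore her deleted terms, but we must get this right before sorting. No analogy supplies the marker, and it happens to be CD26. Take decidual Tregs as CD25-high CD26-low, and save CD25/CD127 for blood. Take conventional cells broadly as CD25-low/intermediate, because PD-1-high FOXP3-negative cells are probably conventional effectors.

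This hasn't held equally well in every laboratory. So fix some identically digested cells from each donor, stain for FOXP3 and Helios, and choose your boundaries by asking both how pure each gate is and what fraction of all the double-positive cells it catches.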